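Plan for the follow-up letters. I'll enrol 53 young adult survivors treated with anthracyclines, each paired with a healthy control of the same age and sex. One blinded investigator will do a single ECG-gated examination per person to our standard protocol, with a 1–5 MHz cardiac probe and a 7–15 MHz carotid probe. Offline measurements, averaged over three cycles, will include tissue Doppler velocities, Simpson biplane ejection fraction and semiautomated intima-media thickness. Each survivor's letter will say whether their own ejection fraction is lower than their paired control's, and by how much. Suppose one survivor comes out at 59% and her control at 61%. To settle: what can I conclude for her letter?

I first ask whether this examination can resolve two percentage points. Simpson ejection fraction depends on the imaging planes and where the endocardial border is traced. One blinded investigator removes differences between observers, and averaging three cycles reduces beat-to-beat noise, but neither removes a foreshortened view or that day's loading conditions. As a rough estimate, each result has a standard deviation of three points on repeat examination. The difference between two people is then uncertain by about eight points either way at 95% confidence. That is four times the observed gap, so her true value could easily be the higher one.

I also doubt that one control makes a useful personal benchmark. Healthy women differ by well over two points, so even a perfectly measured gap would not show treatment damage. Pairing helps across 53 comparisons, but cannot supply her own baseline.

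I cannot conclude that her ejection fraction is truly lower, and I would drop the paired comparison from all the letters. Hers could say: "Your ejection fraction was 59%, which is within the normal range. Differences of a few points are expected between scans. This measurement alone cannot exclude subtle treatment effects, so please continue your recommended heart follow-up."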